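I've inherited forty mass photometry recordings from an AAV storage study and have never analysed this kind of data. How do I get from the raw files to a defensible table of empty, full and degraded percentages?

Calibrate each session, apply one set of mass windows to every recording, and report counts alongside percentages. Start by copying the raw files and listing each one's condition, time point, replicate, date, dilution, slide coating and acquisition settings. Identify the calibrants, buffer blanks and unstressed controls, and find out the serotype and genome length.

Assuming a Refeyn instrument, process the movies in DiscoverMP with identical settings and apply each session's own calibration. If one is missing, a clearly identified empty capsid peak at about 3.7 MDa can serve as an internal reference, provided you say so. Watch each movie for drift, poor focus or crowding, and set exclusion rules before comparing conditions. Aim for at least 1,000 capsid events, which gives a 95% counting uncertainty of about three percentage points at worst.

Set the windows using the controls. Full capsids exceed empty ones by about 0.31 MDa per kilobase of single-stranded DNA, so a 4.7 kb genome puts them near 5.2 MDa. For that vector, reasonable starting windows are 3.3 to 4.1 MDa for empty, 4.1 to 4.7 for partial and 4.7 to 5.7 for full. Count anything heavier separately, and define low-mass material as everything from the blank's noise limit up to the empty window. Keep negative masses, which are unbinding events, but leave them out of the percentages. If peaks overlap substantially, use Gaussian fits throughout instead.

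Export the events and give each recording a row showing counts in each class. Report empty, partial and full as percentages of intact capsids, and low-mass material as a percentage of all accepted events. That last figure is not a percentage degraded, because one capsid can yield many fragments and impurities count too. Include dilution-corrected capsid counts per minute, since aggregation or adsorption can remove particles without changing the percentages.

On bare glass, intact AAV8 itself gives broad counts below 2 MDa, probably from brief surface contacts. Stress can change how well capsids stick, so neither blanks nor unstressed controls reliably correct this. Check your vector by calculating unbinding/(binding + unbinding) in mirrored positive and negative capsid windows. If low-mass counts on both sides of zero track it across conditions, suspect background. Label that column "unassigned" unless analytical ultracentrifugation confirms smaller species.

Finally, give means and standard deviations across independent vials, averaging repeat recordings first. Shift the window boundaries by 0.1 MDa and recalculate to check that your conclusions hold.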